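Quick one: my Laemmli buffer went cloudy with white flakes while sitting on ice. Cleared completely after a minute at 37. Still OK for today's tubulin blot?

Yes, it's fine to use. The flakes were SDS, which precipitates in the cold and redissolves unharmed on warming. Mix it well and keep it at room temperature while you work. If your samples cloud on ice too, warm them until clear before loading.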